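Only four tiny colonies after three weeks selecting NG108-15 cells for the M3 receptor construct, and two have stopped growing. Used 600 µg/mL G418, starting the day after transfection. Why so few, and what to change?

My first suspicion is that few cells were transfected and selection began before they had recovered. Your 600 µg/mL is a plausible dose, but may be harsh for your stock.

1. Ease the selection. Wait 48 to 72 hours, split, and use the lowest dose that kills untransfected cells in 10 to 14 days. Test 200 to 800 µg/mL, calculated as active G418.
2. Check delivery with GFP at 48 hours. Below roughly 20 to 30% positive, optimise the lipid ratio or electroporate. Use a couple of 10 cm dishes and linearise the plasmid in its backbone.
3. Protect the survivors. NG108-15 cells detach easily and can differentiate under stress, so look for long neurites in the stalled colonies. Use polylysine-coated dishes, 10% serum and about 30% conditioned medium, feeding gently every three days.
4. Consider growth inhibition by M3, since sustained Gq signalling could select against high expressers. NG108-15 cells can make acetylcholine and so might stimulate the receptor themselves, though yours may not release enough to matter. Try dishes with and without 1 µM atropine from transfection onwards. If it helps, keep it in during growth and plating, washing thoroughly before assays.

A parallel empty-vector transfection is the most useful comparison. Plenty of vector colonies implicates M3 or that plasmid prep, while few in both implicates the procedure. Grow a pool before cloning, and fall back on inducible lentiviral expression if M3 still fails.

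Meanwhile, keep the two growing colonies at about 300 µg/mL and test their carbachol calcium responses against parental cells.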